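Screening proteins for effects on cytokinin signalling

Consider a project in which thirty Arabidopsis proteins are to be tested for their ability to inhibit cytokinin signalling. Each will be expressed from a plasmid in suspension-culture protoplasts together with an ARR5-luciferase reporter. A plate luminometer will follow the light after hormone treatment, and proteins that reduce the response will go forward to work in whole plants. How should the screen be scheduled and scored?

Begin reading about six hours after transfection, and test every protein both with and without co-transfected ARR2.

The start time matters most. The customary overnight rest raises basal light and removes much of the induction, leaving an inhibitor little to inhibit. My own suspicion is that luciferase made during the night swamps the response. Six hours is a good working choice, although a neighbouring time might serve as well or better.

Even an early assay gives only a small response, because B-type response regulators are limiting. Supplying one of them, ARR2, about doubles basal light while increasing the cytokinin-specific signal some sevenfold or more. It is tempting to use it in every well, but ARR4, ARR7 and ARR15, which all block the reporter alone, fail to block it when ARR2 is added. Such a screen would miss them.

The procedure is as follows.

1. Prepare two mixes for each candidate, both containing its plasmid and 3 µg of reporter. Add 0.5–2 µg of ARR2 plasmid to one, and bring all mixes to the same total DNA with empty vector.
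2. Prepare the same pairs with no candidate, with wild-type ARR22, which inhibits under both conditions, and with non-phosphorylatable ARR22 as an inactive control.
3. Transfect, and divide each sample into replicate mock and treatment wells.
4. At six hours, add 200 µM D-luciferin and read at five-minute intervals.
5. One hour later, add 1 µM trans-zeatin or mock, and read for another ten hours.
6. Calculate the cytokinin-specific signal as the area under the treated curve minus the area under the mock curve. Compare it with the matching no-candidate control.
7. For wells without ARR2, also compare the curves and their total areas, since the small difference can miss true inhibition.

Take forward any of the thirty proteins that reproducibly inhibits in either condition, including those that appear inactive with ARR2.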